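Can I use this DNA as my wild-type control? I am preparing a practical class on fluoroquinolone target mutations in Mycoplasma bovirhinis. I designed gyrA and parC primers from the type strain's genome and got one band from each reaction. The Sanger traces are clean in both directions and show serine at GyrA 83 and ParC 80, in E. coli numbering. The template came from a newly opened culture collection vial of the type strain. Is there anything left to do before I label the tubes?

Align the reads to the reference, as anyone would, and label the tubes wild type if they match. That is enough here.

A clean parC read can mislead with field isolates, which often carry a divergent homolog, parC′. Type-strain primers miss it, and it may hold the only Ser80 change, so those isolates need a separate reaction for it. Your template, however, is the very strain whose genome supplied the primers. Its gene content is already known, leaving no unexpected copy to find. Go ahead and aliquot your control.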